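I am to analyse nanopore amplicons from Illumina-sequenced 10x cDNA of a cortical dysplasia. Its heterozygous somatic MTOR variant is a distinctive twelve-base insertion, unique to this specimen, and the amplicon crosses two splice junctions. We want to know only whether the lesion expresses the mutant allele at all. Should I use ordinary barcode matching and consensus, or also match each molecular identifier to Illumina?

This resembles searches in which errors among abundant ordinary observations pass for rare events. In nuclear genotyping, barcode-matched consensuses can produce too many mutant nuclei, probably because chimeras and tag errors multiply or misplace molecules. That misleads when the answer depends on how many nuclei are mutant, or which ones.

My answer depends on neither. Tags may well get scrambled, but a spliced read bearing that exact insertion still derives from a mutant transcript, whichever nucleus receives the credit. Base-calling noise will not plausibly write the same twelve bases repeatedly.

I will use ordinary barcode matching and quality-weighted consensus, pool across nuclei, and report whether well-supported spliced sequences contain the insertion.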